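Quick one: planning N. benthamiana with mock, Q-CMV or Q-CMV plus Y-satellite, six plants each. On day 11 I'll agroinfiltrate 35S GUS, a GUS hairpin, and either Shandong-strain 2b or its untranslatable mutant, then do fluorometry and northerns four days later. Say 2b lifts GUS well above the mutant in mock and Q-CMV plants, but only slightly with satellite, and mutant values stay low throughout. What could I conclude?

Let's follow what goes into each leaf. Agrobacterium, infiltration buffer and wounding can all provoke defence responses, but they are shared by the 2b and mutant treatments. The mutant also supplies nearly the same RNA, so we can attribute the difference to 2b protein.

Next we have the helper virus, which makes its own 2b. To confound us, that would have to rescue GUS enough to mask the infiltrated suppressor. Yet mutant values stay low in Q-CMV plants, and Shandong 2b still gives a large rise, so its contribution is small here. Helper-derived small RNAs could also target our 2b transcript, but the same rise shows that the helper alone does not disable the construct.

Then we have the satellite, which also yellows leaves by silencing a chlorophyll synthesis gene. Less pigment would, if anything, reduce quenching in the fluorometry, and the GUS northern is independent of that. Could yellow leaves simply express infiltrated genes poorly? A uniform drop would shrink both GUS values while preserving their ratio, so we should compare fold rescue. Erasing it would take a large loss of 2b expression or readings near background. That seems less likely than impaired suppression, particularly as the satellite usually lowers helper accumulation. Probing the northerns for 2b RNA and including a GUS-only patch would check it.

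So we can conclude that Y-satellite infection weakens the ability of Shandong 2b to suppress hairpin-induced silencing, and that the helper alone does not account for this. We would expect GUS mRNA to track the enzyme activity. A plausible explanation is that abundant satellite siRNAs occupy 2b, leaving GUS siRNAs free to act, but showing that would need a 2b pull-down with analysis of the bound small RNAs.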